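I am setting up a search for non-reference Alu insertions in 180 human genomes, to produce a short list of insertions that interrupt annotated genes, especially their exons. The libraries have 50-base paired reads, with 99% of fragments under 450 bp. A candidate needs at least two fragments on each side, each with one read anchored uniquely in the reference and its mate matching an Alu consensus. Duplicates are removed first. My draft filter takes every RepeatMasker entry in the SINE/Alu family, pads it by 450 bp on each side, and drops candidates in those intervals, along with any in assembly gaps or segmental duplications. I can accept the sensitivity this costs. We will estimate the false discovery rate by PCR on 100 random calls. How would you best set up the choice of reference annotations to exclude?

Your padding fits the libraries. Nearly every fragment reaching into a reference Alu will have its anchor within 450 bp, and the rare longer ones are unlikely to supply two independent fragments on both sides. Duplicate removal prevents one chimeric molecule from posing as several, and excluding gaps and segmental duplications removes much of the unreliable anchoring. The mask will cover a large part of the genome, but you have accepted that cost.

There is a mismatch, however, between how you detect Alus and how you exclude them. The caller responds to any 50 bases resembling the consensus, whereas the filter removes only what RepeatMasker names SINE/Alu. Are those the same sequences? Alu descends from 7SL RNA, whose genes and hundreds of pseudogenes retain Alu-like ends but are classed as srpRNA. SVA elements also contain an Alu-derived segment and are filed separately. If your consensus includes its poly(A) tail, ordinary A-rich tracts may match as well.

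At such a locus, normal fragments can have one uniquely anchored read and a mate that matches Alu. A short element with unique flanks can collect that support from both sides, and it can do so in many of your 180 genomes, because the sequence really is there. Requiring more fragments would not help. Worse, many 7SL copies are themselves annotated as genes or pseudogenes with exons. True exonic insertions are rare because selection removes many of them, so a few such artefacts could dominate your short list. A hundred random PCRs might include none of them and return a reassuring overall rate.

I am confident that this gap exists, though its size depends on your matching threshold. I would keep your present exclusions and add the SVA and 7SL annotations, together with any reference 50-mer that passes your own Alu-matching test, all padded by 450 bp. Then validate the surviving exonic candidates by PCR separately from the random hundred, since those are the calls your conclusions will rest on.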